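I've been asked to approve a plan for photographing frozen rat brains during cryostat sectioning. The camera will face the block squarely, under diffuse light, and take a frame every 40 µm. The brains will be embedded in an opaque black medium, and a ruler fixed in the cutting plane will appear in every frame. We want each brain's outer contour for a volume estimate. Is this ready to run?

Magnification drift is the obvious worry, but the ruler gives me a scale for every image.

I'm more interested in the fact that a picture of a thick object will stand for a single plane. That fails when light can reach deeper structures and return. In paraffin, buried brain shows through the wax, which is why people light it obliquely through a Brewster arrangement with a polarizer. They then have to move the lamp a few degrees off the exact angle to recover anatomy from the knife marks, stopping before the depths reappear.

All of that begins with a translucent embedding material. Ours is opaque, so brain still covered by medium cannot enlarge the visible contour. I'll approve the face-on camera and diffuse light as written, trace the outlines, and multiply their summed areas by 40 µm.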